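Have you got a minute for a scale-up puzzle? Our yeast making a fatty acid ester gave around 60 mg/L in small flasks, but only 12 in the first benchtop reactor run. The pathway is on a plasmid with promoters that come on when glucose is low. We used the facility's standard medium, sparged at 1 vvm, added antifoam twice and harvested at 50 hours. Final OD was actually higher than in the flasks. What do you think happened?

My first suspicion is that you made the ester and lost it. At 1 vvm, short and medium chain esters strip out readily, while longer ones collect in antifoam, on cells and on the vessel walls. Add a 10% dodecane overlay, provided it separates from your product on GC, reduce air to 0.3 to 0.5 vvm, and hold dissolved oxygen above 30% with stirring. Keep antifoam minimal and extract whole broth.

Next is late or weak induction. If the facility medium has more glucose, or was fed, the promoters may have had little time on, which would fit the higher OD. ADH2 in particular can work well in rich medium yet stay weak after glucose runs out in minimal. Match your flask recipe and harvest 24 to 48 hours after glucose runs out. If you are using ADH2 and must run a minimal glucose batch, test SSA1, which rises across the diauxic shift and suits a two-day harvest.

Third is plasmid loss, particularly if that medium wasn't selective. Compare colony counts on selective and nonselective plates, and restore selection or integrate the pathway if many cells have lost it.

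Before booking another run, spike ester into cell-free medium with antifoam, sparge overnight and measure recovery against a sealed control. Meanwhile, run flasks in both media, with and without antifoam. Poor spike recovery indicates physical loss, while low titers in the facility medium point to induction or selection. If neither shows up, sample the next run for glucose, ethanol and product, since the titer may peak before 50 hours.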